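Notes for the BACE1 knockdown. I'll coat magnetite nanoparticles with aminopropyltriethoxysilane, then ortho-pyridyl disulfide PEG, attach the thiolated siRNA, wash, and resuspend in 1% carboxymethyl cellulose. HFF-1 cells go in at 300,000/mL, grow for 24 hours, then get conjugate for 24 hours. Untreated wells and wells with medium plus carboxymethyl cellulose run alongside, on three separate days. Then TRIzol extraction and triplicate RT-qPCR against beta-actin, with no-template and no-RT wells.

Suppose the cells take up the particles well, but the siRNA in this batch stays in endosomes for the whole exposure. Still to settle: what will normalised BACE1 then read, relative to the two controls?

Let's start with what the qPCR sees, which is amplifiable BACE1 RNA relative to beta-actin RNA. Silencing requires siRNA to load into Argonaute in the cytosol. If it stays in endosomes, we get no cleavage, however good the uptake. TRIzol eventually opens those endosomes, but it denatures Argonaute at the same time.

Could the carrier lower BACE1 by itself? Neither control contains particles, so we would mistake that for silencing. However, even an apparent 30% knockdown needs a shift of about half a cycle relative to actin. PEG is fairly inert and coated magnetite dissolves slowly, so at a non-toxic dose we have little reason to expect that selective drop within 24 hours.

Could carried-over particles inhibit the enzymes? Most should stay out of the aqueous phase, and mild inhibition would affect both transcripts and largely cancel on normalisation.

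We should therefore see normalised BACE1 at about the same level as in both the untreated and carboxymethyl cellulose wells, a relative expression near 1 within ordinary scatter. That would correctly report no knockdown, although it would not by itself distinguish endosomal trapping from an ineffective siRNA.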